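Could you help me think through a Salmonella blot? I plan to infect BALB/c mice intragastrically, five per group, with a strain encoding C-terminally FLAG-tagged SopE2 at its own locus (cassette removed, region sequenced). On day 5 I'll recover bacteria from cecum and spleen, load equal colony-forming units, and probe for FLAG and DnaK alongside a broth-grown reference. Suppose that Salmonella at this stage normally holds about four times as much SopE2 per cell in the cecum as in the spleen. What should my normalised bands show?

Loading equal colony-forming units puts roughly the same number of Salmonella in each lane, and dividing FLAG by DnaK corrects the remaining loading differences. Because the fusion is expressed from its own promoter at its normal copy number, this ratio should track SopE2 per bacterium.

Could the tag make the strain behave unlike wild type? To alter your comparison, it would have to change SopE2 accumulation, or the bacteria's behaviour, differently in the two organs. That is unlikely here. FLAG is a short peptide at the opposite end from the secretion signal, and removing the cassette and sequencing the region leaves little reason to expect effects on neighbouring genes. SopE2 also overlaps in function with other effectors, so modestly reduced activity should barely affect colonisation, and both organs contain the same strain.

You should see SopE2-FLAG at roughly 27 to 30 kDa and similar DnaK bands near 70 kDa, with the broth signal depending on culture conditions. Within the linear range, and allowing for scatter between mice, normalised FLAG should be about four times as strong in cecum as in spleen.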